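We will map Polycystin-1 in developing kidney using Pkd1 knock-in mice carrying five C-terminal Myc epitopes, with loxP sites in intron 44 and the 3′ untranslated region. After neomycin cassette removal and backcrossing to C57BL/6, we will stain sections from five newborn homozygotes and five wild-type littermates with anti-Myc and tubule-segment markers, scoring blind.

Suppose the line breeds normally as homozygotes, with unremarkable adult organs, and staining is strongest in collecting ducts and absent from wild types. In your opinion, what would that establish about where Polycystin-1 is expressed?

I start with what anti-Myc staining was worked out on, which is largely cultured cells overexpressing a tagged protein. It relies on plentiful antigen, little background, and a tag that stays with a normally behaving protein. Does newborn kidney offer those things?

Polycystin-1 is scarce, and mouse tissue can give background from endogenous immunoglobulin, biotin or Myc itself. But five epitopes improve sensitivity, and identically processed wild-type littermates share those background sources. Their blank sections tell me the signal comes from the tag. Low abundance still means that an unstained segment could contain some protein.

Next I wonder whether the tagged protein behaves normally. The C-terminus binds Polycystin-2, and a loxP site in the untranslated region could alter transcript levels. Yet this gene provides a demanding functional test: loss kills embryos, and substantially reduced dosage or defective cleavage produces cystic kidneys. Homozygotes have only tagged protein, yet they breed normally and have unremarkable adult organs. A modest change in abundance could escape notice, but to distort the map it would have to reorder expression among segments while leaving function intact. With the native promoter retained and the neomycin cassette removed, I think that unlikely.

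Finally, does the tag stay with the protein? Polycystin-1 is cleaved, so I am following full-length protein and C-terminal products, and cannot see a separated ectodomain. That could matter considerably for subcellular localisation, but little for identifying the expressing segment, since those products should largely remain in the cells that made them.

I would accept the result as good evidence that Polycystin-1, expressed from its own locus, is present in newborn kidney tubules and is most abundant in collecting ducts, as detected through its C-terminus. The map very likely reflects the native protein, though it doesn't establish absence from unstained cells or the pattern at other ages.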